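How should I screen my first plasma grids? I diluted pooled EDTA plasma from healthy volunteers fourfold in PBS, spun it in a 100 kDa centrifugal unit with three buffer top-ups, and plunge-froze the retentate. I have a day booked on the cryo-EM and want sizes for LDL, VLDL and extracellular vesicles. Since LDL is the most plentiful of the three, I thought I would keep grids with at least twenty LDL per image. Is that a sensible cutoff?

That cutoff would probably reject good grids. Your filter keeps immunoglobulins, fibrinogen and part of the albumin, even with top-ups. Each image superimposes all the protein through the ice, producing a grain that hides LDL while the larger VLDL stays visible. LDL will be undercounted, and the overall size distribution will shift upward. I would proceed as follows.

1. Choose a preparation for each target, because this matters most. Your retentate can serve for detecting VLDL. For clearer VLDL and vesicles, use a 35 nm size exclusion column, which removes the background but also depletes LDL and HDL. For LDL sizes, pilot density ultracentrifugation or use NMR.

2. Take pilot images that resolve bilayers. Try 0.55 nm pixels, −5 µm defocus and about 32 electrons/Å², with aligned direct-detector movies.

3. Keep retentate grids whose thin vitreous ice shows VLDL, which forms filled spheres of roughly 30–80 nm without a bilayer. Accept the grain, and label 18–25 nm objects as putative LDL. Vesicles of around 50 nm will be occasional, so do not require them. Set frequency cutoffs and image numbers from your pilot counts.

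4. Automate only the visible classes. Train vesicle segmentation on bilayers, with liposomes as extra examples, since whole-particle models miss rare large vesicles. Get diameters from a Hough circle transform, which copes with broken rings and rejects carbon edges.

5. Compare the output with hand annotations for each preparation, because protein degrades detection.

6. Check masking by imaging equal amounts of purified LDL in buffer and spiked into retentate. The evidence is qualitative and comes from one imaging setup, so nobody can give you a correction factor. More dilution, thinner ice or higher magnification would also need testing.

Finally, do not convert counts into plasma concentrations, since particles can stick to carbon. Remember too that vesicles above 200 nm may flatten.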